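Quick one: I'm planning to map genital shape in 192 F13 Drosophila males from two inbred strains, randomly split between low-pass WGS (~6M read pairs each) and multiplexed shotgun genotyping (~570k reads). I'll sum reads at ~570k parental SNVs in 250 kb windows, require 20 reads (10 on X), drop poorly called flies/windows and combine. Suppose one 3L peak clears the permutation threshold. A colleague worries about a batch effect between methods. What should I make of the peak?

Let's ask what each preparation does to the DNA. WGS samples it broadly, while multiplexed shotgun genotyping samples near restriction sites. Polymorphic sites, size selection and PCR can favour one allele or duplicate molecules, and alignment can favour the reference allele. Could that spoil our calls? We have roughly 500 windows with about 1,000 SNVs each. Even the shallower method gives roughly 1,000 reads per window, a useful fraction of them informative. Local biases should largely average out, and we drop thinly covered windows. Remaining errors mostly weaken real associations.

Could a method difference create a peak? It would have to shift both the 3L genotype calls and genital shape. Sequencing cannot alter the shape, and we assigned flies randomly, so only a chance imbalance links method to phenotype, which the permutations allow for. Filtering would have to depend jointly on shape and genotype, and we have no reason to expect that.

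We should read the peak as good evidence for a shape locus on 3L, localized to an interval that may contain many genes. Combining the methods is sound. To reassure the colleague, we can add method as a covariate and show the effect in each half, expecting the same direction without requiring each to be significant.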